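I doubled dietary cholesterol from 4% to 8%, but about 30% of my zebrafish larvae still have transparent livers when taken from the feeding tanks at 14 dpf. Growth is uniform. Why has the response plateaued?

The likeliest limit is that you are scoring fed larvae. Liver opacity after cholesterol feeding becomes stronger and more consistent over about two days without food, so some larvae taken straight from the feeding tanks can look clear at either dose. Uniform growth makes unequal feeding less likely.

I would check the possibilities in this order:

1. They haven't fasted. Move the clear larvae to clean, food-free water and rescore at 48 hours, alongside fasted plain-diet controls. One day is often too short. If most darken while the controls stay clear, you have your answer.
2. The extra cholesterol isn't being absorbed. Uptake is limited, and cholesterol can crystallise as the food dries, so 8% may deliver little more than 4%. If fasting doesn't help, remake the diet with fully dissolved cholesterol, stir while drying, and grind and sieve it.
3. The clear livers contain fat that you can't see. Opacity misses mild steatosis, so stain about ten each of the clear, dark and control larvae with Oil Red O. If the clear ones stain above controls, use staining as your endpoint.

For the next run, go back to 4%, feed to 13 or 14 dpf and score after a fixed 48 hour fast. Transfer them to a fresh tank for this, because larvae will keep grazing on leftovers.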